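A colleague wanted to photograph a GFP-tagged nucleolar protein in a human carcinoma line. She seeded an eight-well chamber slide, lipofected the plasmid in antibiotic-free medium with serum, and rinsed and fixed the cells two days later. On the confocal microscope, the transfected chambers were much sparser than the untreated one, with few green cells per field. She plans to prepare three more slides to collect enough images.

More slides would repeat the loss. Lipofection can trigger caspase-dependent apoptosis despite gentle medium, and her rinse would have discarded the casualties. She should add the pan-caspase inhibitor Q-VD-OPh at 100 µM, 20 minutes before the complexes, and leave it in until fixation at 48 hours. This can substantially increase both survival and the proportion of green cells. Few lines have been tested, so she should include matched DMSO chambers and count floating and attached cells from spare wells. Rescued cells may remain stressed, which matters when interpreting their nucleoli.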